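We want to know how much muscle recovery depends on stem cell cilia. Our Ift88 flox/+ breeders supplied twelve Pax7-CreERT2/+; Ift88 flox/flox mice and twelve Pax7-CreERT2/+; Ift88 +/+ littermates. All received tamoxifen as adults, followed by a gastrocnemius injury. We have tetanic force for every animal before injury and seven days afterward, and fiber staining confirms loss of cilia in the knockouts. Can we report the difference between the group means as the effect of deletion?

Yes. To see why, work out what goes into each mean.

1. Each mouse starts with its own strength, so define its recovery as day 7 force divided by preinjury force.

2. Let W be the expected recovery of a Cre-positive, tamoxifen-treated mouse with two working Ift88 copies. If deleting both copies lowers recovery by D, the expected knockout value is W − D.

3. A Cre-positive flox/+ mouse loses one copy in its muscle stem cells after tamoxifen. That can reduce both ciliation and regeneration, although the evidence for how much is thin. Write its expected recovery as W − hD, where h is its share of the full deficit.

4. If such mice make up a fraction p of the controls, the expected control mean is (1 − p)W + p(W − hD), which simplifies to W − phD.

5. Subtract the knockout mean. The expected difference is (W − phD) − (W − D) = D(1 − ph). Simple subtraction therefore understates D when the controls include animals impaired by losing one copy.

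6. Read p from the genotypes. All twelve of your controls are Ift88 +/+. The flox/+ animals were only their parents and supplied no measurements. Thus p = 0, and the expected difference is D whatever the value of h.

7. Check what else separates the groups. They are littermates sharing the Cre allele and tamoxifen treatment, so those influences are matched.

8. Proceed with the ordinary calculation. Subtract mean knockout recovery from mean control recovery. With group standard deviations s₁ and s₂, the standard error is √(s₁²/12 + s₂²/12). The 95% confidence interval is the difference plus or minus this standard error times the Welch critical t value, about 2.1 here.

Report that difference and its interval as the effect of deletion at day 7. No correction is needed.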